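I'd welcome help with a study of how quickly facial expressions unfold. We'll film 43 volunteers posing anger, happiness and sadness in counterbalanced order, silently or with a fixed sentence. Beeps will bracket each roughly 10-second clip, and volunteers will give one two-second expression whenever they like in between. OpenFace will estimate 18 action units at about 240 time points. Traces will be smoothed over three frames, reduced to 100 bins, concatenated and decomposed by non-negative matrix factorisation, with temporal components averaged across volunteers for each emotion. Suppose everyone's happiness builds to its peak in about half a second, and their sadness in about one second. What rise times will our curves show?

I'll ask what each step does to a rise lasting half a second. Filming gives about 24 frames per second, so that rise spans 12 frames. Three-frame smoothing covers about 0.125 seconds, and each bin covers 0.1 seconds. Together they might add roughly a tenth of a second, too little to erase the difference. The sentence adds mouth movements that OpenFace may score as action units, but the silent clips let me check that.

The beeps look harmless, yet they also define time zero. Volunteers can begin anywhere in roughly eight seconds, so the same bin holds one person's neutral face, another's peak and another's relaxation. Binning preserves those offsets, and ordinary non-negative matrix factorisation finds which action units move together without shifting anything in time. Averaging its temporal components therefore gives the true expression shape smeared by the distribution of starting times.

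For that to be harmless, people would need to start within a couple of tenths of a second of each other. With free choice, I expect a spread of a second or more. If starts cluster mid-clip, the average will be a low, broad hump. If they spread evenly, it will climb for about two seconds, the length of the whole expression, and then plateau, whichever emotion is posed.

So I expect both curves to rise over roughly two to four seconds, with the true difference largely obscured or even reversed by differences in when people choose to start. To recover half a second and one second, I would detect onset in each clip's component trace, preferably at the original frame rate, and measure onset-to-peak time there before summarising across volunteers. For display, I would align clips on onset before averaging, without stretching their durations.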